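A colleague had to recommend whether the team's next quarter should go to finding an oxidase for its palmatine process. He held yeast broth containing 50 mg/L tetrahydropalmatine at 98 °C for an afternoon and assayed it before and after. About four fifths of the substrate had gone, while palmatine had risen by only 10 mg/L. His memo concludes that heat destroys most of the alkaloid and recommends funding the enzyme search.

The recommendation is premature, because the memo has not established what heat alone can deliver. Roughly 30 mg/L is unaccounted for, and he has written all of it off. Tetrahydropalmatine stops registering as soon as oxidation begins, whereas palmatine appears only when it is complete. Much of the gap is probably partly oxidized material, and carrying on from four hours to 36 can multiply the product about fourfold.

Before committing the quarter, he should spend two days heating matched, capped replicates, withdrawing some at 0, 4, 12, 24, 36 and 48 hours. The endpoint comes when widely spaced samples show no palmatine increase beyond replicate error. Only the deficit remaining then counts as loss.

The figure for the memo is the moles of palmatine gained since time zero, divided by the starting moles of substrate. If it approaches 80%, an enzyme has little yield left to add. If it settles near a third, as is also possible, his proposal becomes much stronger. Why broths differ so widely is unknown, so someone else's yield cannot settle this decision.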